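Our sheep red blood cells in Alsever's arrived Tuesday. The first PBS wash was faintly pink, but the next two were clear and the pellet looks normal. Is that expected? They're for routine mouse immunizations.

Yes, that's expected. A few cells lyse during shipping and storage, and the first wash removes the released hemoglobin. With two clear washes and a normal pellet, they're fine to use.

1. Resuspend gently in sterile PBS and count a dilution. A common dose is 2 × 10^8 to 1 × 10^9 cells in 200 µl intraperitoneally, kept the same between experiments.
2. Inject washed cells the same day, inverting the tube before filling each syringe because they settle quickly.
3. Keep the remaining stock in Alsever's at 4°C, never frozen, and withdraw only what you need aseptically. Use it within the supplier's expiry date, ideally with one lot for the whole experiment.

The first wash may get pinker as the stock ages. Replace it if the supernatant stays red after three or four washes, or if the cells turn brown, clump or smell off.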